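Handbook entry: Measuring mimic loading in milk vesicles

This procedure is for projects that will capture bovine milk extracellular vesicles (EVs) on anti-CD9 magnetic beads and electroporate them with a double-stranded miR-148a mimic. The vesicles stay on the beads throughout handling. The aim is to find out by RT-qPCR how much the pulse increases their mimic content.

Washing and RNase alone leave bead-adsorbed mimic behind when HEK-293 EVs are held on anti-CD81 magnetic polystyrene beads. RT-qPCR counts it, making electroporation look poor. Treat that background as a live possibility with milk EVs.

1. Block before adding cargo, using 25 µg/mL poly(A) RNA in electroporation buffer for 5 minutes at room temperature. This is the key step, because extra cleanup afterward achieves little.
2. Add mimic to 10 ng/µL and pulse at 1 kV/cm. Keep two unpulsed aliquots, one blocked and one unblocked, to show what blocking does in this system.
3. Move all samples into 5 mM EDTA and ice for 45 minutes.
4. Collect magnetically, wash once with 200 µg/mL RNase A in TE, and rotate in fresh RNase solution for 20 minutes at room temperature. Digestion is still needed to remove accessible mimic.
5. Normalize to U6 and compare the unpulsed aliquots. If the blocked one reads lower, as expected, adopt poly(A) and report loading against that control.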